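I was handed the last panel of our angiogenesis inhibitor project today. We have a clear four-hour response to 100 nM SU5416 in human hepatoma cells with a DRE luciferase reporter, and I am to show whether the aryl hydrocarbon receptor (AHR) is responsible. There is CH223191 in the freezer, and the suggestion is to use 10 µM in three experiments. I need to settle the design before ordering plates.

My instinct says that a hundred times more antagonist should flatten the response, but that ratio ignores potency and ligand selectivity. SU5416 binds AHR at low nanomolar concentrations and mostly slips past CH223191. I should pencil in 80 to 100% of the induction remaining, purely as a guess. Support for that is slim and other groups' findings are mixed, so I have to check it here.

I'll run an antagonist dilution series against both SU5416 and 1 nM TCDD. If only TCDD drops, the reagent works and the weak block is specific to my agonist at that dose. I'll keep the four-hour read, since the SU5416 response may be gone by tomorrow.

Are three repeats enough? I need about 16 × (SD / difference)² per group, so a difference equal to my SD takes sixteen. With three, I'll give a confidence interval and avoid claiming zero inhibition.

The panel really needs AHR-deficient cells and their restored counterpart. Induction that vanishes and returns with the receptor would answer the question, so I'll request those first.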